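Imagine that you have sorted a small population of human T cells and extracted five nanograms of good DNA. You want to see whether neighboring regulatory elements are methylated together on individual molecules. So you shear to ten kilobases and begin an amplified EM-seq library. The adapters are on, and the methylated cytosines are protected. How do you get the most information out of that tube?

Every full-length read descends from a strand that reached PCR unbroken. One break anywhere in those ten kilobases, and that strand drops out, however many cycles you run. That is probably why the customary denaturation, 85 degrees in 20 percent formamide, costs you library.

Now, you still need single strands for APOBEC. But each percentage point of formamide lowers the melting temperature by roughly 0.6 degrees Celsius. Go up to 67 percent and you have lowered it by nearly 30 more, so you can easily give up five degrees of heating.

At the bench, get all your cleaned, protected DNA into 6.6 microliters. Add 13.4 of formamide, heat at 80 degrees for ten minutes, and chill right away. Must you wash the formamide out? No, the enzyme copes. Just add the deamination reagents to 100 microliters and carry on.

Expect more library and, apparently, more distinct molecules. These settings are not a proven optimum, so check conversion with an unmethylated spike-in and compare duplicates against the customary conditions at the same depth.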